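When selection depends on a trait that some true cases lack, the survivors misrepresent the whole.

Cells engineered to make the self-repressing protein CRY1 can contain less of it than their parents, possibly through feedback, while repressing its targets more strongly. Picking only protein-rich clones loses working ones.

Small suppressor cells from tumours have proton currents so faint that electrical leak skews their measurement. Conventional standards for current size and reversal voltage would probably exclude many real examples.

Worked case.

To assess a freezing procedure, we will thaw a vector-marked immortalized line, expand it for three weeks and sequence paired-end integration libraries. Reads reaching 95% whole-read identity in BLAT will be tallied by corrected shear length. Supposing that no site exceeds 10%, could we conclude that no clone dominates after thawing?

This conclusion also rests on survivors alone, and a filter that rejects related cases together leaves no trace of them. Here one clone's reads could all fall short, probably through a shared difference from the reference. The remainder, rescaled to 100%, would look reassuringly even.

We could not conclude it yet, since the 95% cutoff can conceal a dominant integration. Realign with BWA-MEM, filtering on mapping quality, three exact junction bases and 60 aligned bases, and inspect any site that jumps. Verify the settings on clones of known copy number. Measure a recovered site by raw reads or, better, unique molecular identifiers, because shear lengths underestimate large clones even when corrected.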